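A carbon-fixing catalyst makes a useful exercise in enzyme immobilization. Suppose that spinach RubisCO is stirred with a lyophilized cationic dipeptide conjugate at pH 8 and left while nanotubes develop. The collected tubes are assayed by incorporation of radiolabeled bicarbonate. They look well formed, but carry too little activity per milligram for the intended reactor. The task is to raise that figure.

Make the nanotubes and separate them from residual monomer before adding any RubisCO. These conjugates can inhibit the enzyme as free molecules while scarcely affecting it as tubes. Because RubisCO binds the finished surface, growing tubes around it incurs inhibition needlessly. Changing the order can raise active loading roughly tenfold.

Briefly sonicate 10–20 mM conjugate in buffer and let it stand for three days at room temperature. Sediment the tubes at about 400,000 g for one hour at 4 °C, and replace the supernatant with fresh buffer. Combine about 0.8 mg/mL tubes with up to 1 mg/mL RubisCO, bearing in mind that precipitation is likely above 2 mg/mL. After 16–20 hours at 4 °C, collect and resuspend the tubes, then apply this formula:

Active loading = pellet activity / (free-enzyme specific activity × scaffold mass).

The inhibition is established for only a few peptides, and its mechanism is unknown. Test a new conjugate by assaying RubisCO with equal concentrations of fresh peptide and isolated tubes, alongside a peptide-free control.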